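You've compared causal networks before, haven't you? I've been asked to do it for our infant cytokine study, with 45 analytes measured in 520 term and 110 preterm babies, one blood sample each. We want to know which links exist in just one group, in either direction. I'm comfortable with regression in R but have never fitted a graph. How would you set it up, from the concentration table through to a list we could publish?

I haven't run studies myself, but this can be done almost entirely with regression. I would compare partial correlation networks, where a link means two cytokines are associated after allowing for the others. One sample per baby generally cannot establish causal direction. Test differences directly, because separate graphs would show many "term-only" links simply from having 520 babies against 110.

Start by dropping analytes below detection in more than about 30% of either group, and impute the remaining nondetects with a censored model. Log the concentrations, then regress out plate, age at sampling, sex and delivery mode within each group. Check that both groups are spread across plates, and keep antenatal steroids and infection for sensitivity analyses.

To see the networks, use estimateNetwork in the bootnet package with EBICglasso and tuning set to 0.25, then run 1,000 bootstraps to check stability. Compare them with NetworkComparisonTest, which shuffles group labels while keeping your group sizes. Turn on edge testing, use 10,000 or more permutations and apply Benjamini-Hochberg correction at 5%, or 10% if declared exploratory. With 990 possible pairs, expect only large differences to survive, so name 20 or so biologically motivated pairs beforehand as your primary tests.

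If causal graphs are required, use the PC algorithm in pcalg and rank links by the difference in how often they appear across resamples. For term-only links, bootstrap both groups at full size, since downsampling usually loses more signal than it removes bias. For preterm-only links, compare preterm bootstraps with term subsets of 110 drawn without replacement, which costs no preterm power and usually ranks as well or better. These scores are heuristic, so check the scheme and cutoff on simulated data resembling yours.

Check each hit with a familiar model, regressing one cytokine on the other, its network neighbours and their interactions with group. Plot it too, since a few septic babies can create a link. Call a link specific to one group only when the difference passes correction, it is stable in that group, and the other group's unpenalized interval lies within a range you defined as negligible. Otherwise, describe a significant difference as stronger, weaker or reversed.

For publication, list each pair with both partial correlations, their intervals, the difference, adjusted p-value and bootstrap frequency. Add how often each term link is recovered in random subsets of 110 term babies, but don't filter on it, since real links drop out too. If nothing survives, compare five to eight cytokine modules instead, which needs far fewer tests.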